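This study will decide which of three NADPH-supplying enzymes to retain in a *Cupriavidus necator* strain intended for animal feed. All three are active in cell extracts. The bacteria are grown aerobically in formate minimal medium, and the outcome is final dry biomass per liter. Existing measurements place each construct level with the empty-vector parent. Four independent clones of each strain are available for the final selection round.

Biomass accumulates through synthesis while damage holds it back, so enzyme-driven oxidative stress could make a useful construct appear neutral. Before eliminating any, we will culture every strain with a tolerated antioxidant and with vehicle. We will fit log biomass against strain, treatment and their interaction. A masked benefit will require a positive interaction and superiority over the antioxidant-treated parent, each judged by confidence intervals. Because support comes from yeast and findings elsewhere conflict, we will verify that reactive oxygen species rise with each construct and fall with protection. Unrelieved stress will count as inconclusive.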